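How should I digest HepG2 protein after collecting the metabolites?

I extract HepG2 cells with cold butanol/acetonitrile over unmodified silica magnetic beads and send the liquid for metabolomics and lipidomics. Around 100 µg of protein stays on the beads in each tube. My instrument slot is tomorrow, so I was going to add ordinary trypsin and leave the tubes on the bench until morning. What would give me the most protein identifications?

Use heat-stable rapid trypsin at 60 °C for 40 minutes. Suspend the beads in 100 µL of rapid digestion buffer with 5 mM TCEP and 20 mM chloroacetamide, add enzyme at 1:10 enzyme:protein, and shake at 1,000 rpm. Expect roughly a quarter more proteins than from a night on the bench. The overnight digest can show fewer missed cleavages while identifying fewer proteins, because that score ignores whatever stays on the beads. The evidence is narrow, so confirm the gain by counting identifications in about four equal-input replicates of each digest.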